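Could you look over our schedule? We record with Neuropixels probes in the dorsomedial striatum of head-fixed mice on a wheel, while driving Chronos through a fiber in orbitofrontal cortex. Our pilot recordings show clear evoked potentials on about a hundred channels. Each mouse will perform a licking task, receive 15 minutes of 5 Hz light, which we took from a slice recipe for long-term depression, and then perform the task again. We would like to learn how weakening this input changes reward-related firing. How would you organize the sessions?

Your 5 Hz recipe comes from slices, and you are applying it to orbitofrontal cortex in an awake mouse. Such recipes carry over to some preparations, but in this pathway you should expect both 5 Hz and theta-burst to leave responses about where test pulses alone would. You could then mistake satiety or fatigue for the effect of a weakened input. Five minutes at 60 Hz is the better candidate for strong depression. Support for this is limited and findings vary between labs, so establish it on your rig before adding the task.

1. Assign mice to 5 Hz, 60 Hz, or test pulses alone, with matched timing. The last group captures drift, including probe settling.
2. Find a power that evokes dependable responses, usually 8–30 mW, and hold it fixed. Deliver 15 ms pulses every five seconds for half an hour on either side of induction.
3. Take the peak-to-peak field amplitude over the 100 ms following each pulse. Retain channels whose baseline responses are significantly larger than the amplitude over the 100 ms before it.
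4. Bin by minute, convert to 100 × amplitude / mean baseline amplitude, and subtract the control change from each protocol's change.
5. Collapse the channels to one average per mouse, then calculate the effect and its confidence interval. A hundred neighboring channels largely repeat one signal and can make a trivial difference look convincing.

Use your sorted units to verify evoked spiking. Save the wheel trace too, because 60 Hz tends to speed mice up during delivery and slow them afterward, which can itself affect striatal firing.

If 60 Hz lowers the response and 5 Hz does not, you know the recording can detect depression. Build the task around 60 Hz, confirm that the depression lasts through it, and allow that reduced cortical excitability may contribute.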